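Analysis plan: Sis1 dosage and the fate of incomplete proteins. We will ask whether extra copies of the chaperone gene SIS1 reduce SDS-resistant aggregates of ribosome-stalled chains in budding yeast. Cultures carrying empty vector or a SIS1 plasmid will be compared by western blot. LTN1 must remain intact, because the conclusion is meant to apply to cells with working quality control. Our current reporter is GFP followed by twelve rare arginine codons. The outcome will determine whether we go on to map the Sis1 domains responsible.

Replace the reporter with a lysine-free Protein A ZZ domain stalled on a ribozyme-cleaved mRNA, and establish that it aggregates before comparing chaperone doses. Removing lysines hinders ubiquitylation by Ltn1 and favours Rqc2's alanine-threonine (CAT) tails, but the carrier must also remain abundant. Lysine-free GFP accumulates poorly, possibly through misfolding. Stalled at arginine codons, it gains tails without giving visible aggregates in plain extracts, which would leave Sis1 no signal to reduce.

1. We will change every lysine in HA-tagged ZZ to arginine, using yeast-preferred codons to avoid extra stalls. The tag and junctions will also be lysine-free.
2. We will append a hammerhead ribozyme and in-frame GFP with no intervening stop codon. The cleaved message stalls ribosomes and has no poly(A) tail to encode lysines.
3. We will build four versions, with and without lysines, each with and without a stop before the ribozyme.
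4. We will compare the stop controls first. A much weaker lysine-free band will count against the carrier.
5. We will clear lysates at about 1,000 g for five minutes, since aggregates pellet at 16,000 g, then boil in SDS and blot the entire gel, including the stack.
6. We will score the tailed smear just above monomer size separately from the much slower aggregate smear. Any discrete full-length fusion from uncleaved mRNA will be excluded. The lysine-containing stalled chain should be largely degraded.
7. We will check that deleting RQC2 removes both smears.
8. We will test Sis1 only once empty-vector cells show aggregates.

If only tails appear, we will try proteasome inhibition plus immunoprecipitation and report it separately, because it disturbs proteostasis. Support for this design is qualitative and does not separate the carrier's contribution from the stall trigger's, so we will retain both and pilot any alteration.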